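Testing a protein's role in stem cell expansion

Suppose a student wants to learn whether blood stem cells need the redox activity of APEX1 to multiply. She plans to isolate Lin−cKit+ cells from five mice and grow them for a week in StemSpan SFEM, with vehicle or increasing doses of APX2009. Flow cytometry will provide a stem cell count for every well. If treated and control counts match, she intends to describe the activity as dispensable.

Each count arises from cells, drug and medium acting together, and here the medium decides the answer. In polyvinyl alcohol (PVA) medium, 2 µM APX2009 roughly halves the seven-day yield of phenotypic stem cells. In SFEM it produces no detectable defect, even at higher doses. Binding to albumin or compensation by cytokines might explain this, but the student need not know the cause to avoid a false conclusion.

She should use PVA medium. A workable culture starts at 100,000 cells/ml on fibronectin in 5% oxygen, with about 65% of the medium replaced every two to three days and the inhibitor maintained throughout. Each mouse supplies both vehicle and treated wells. She should titrate to an effective dose with minimal toxicity and confirm with a second inhibitor, such as 5 µM E3330.

On days 3 and 7, she counts absolute Lin−Sca-1+cKit+CD150+CD48− cells, because their frequency can rise as their number falls. She then divides treated by vehicle counts for each mouse and bases her conclusion about APEX1 on these PVA ratios.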